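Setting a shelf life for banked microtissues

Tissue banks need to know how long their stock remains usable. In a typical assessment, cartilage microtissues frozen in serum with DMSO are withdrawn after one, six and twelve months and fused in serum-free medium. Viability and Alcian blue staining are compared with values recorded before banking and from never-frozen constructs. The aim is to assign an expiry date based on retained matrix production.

Most people would thaw straight into the fusion medium and blame weak staining on storage. Yet that transfer can kill surface cells, presumably by oncotic shock from sudden protein withdrawal, leaving persistent glycosaminoglycan-poor seams despite good overall viability.

At every time point, clear the DMSO first by washing each 1 mL vial in 10 mL of warm, DMSO-free medium containing 90% serum. Follow with five-minute soaks in warm 50% and 10% serum, then wash into serum-free medium. Because supporting evidence is slight, compare both thawing routes against unfrozen tissue before dating the stock.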